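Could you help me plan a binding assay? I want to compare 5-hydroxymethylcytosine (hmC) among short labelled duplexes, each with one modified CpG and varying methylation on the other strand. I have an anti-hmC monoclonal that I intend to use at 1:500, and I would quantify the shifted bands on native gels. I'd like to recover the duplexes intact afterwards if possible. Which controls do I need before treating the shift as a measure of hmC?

Most people would start with an hmC oligo as the positive and methylated DNA (mC/mC) as the negative. An antibody can pass both and still miss hmC in duplexes. The polyclonal Active Motif 39769 binds short hmC/mC duplexes but barely binds hmC/C, and some monoclonals bind single-stranded hmC yet fail on hmC/mC. Yours needs its own check.

Make hmC/C and hmC/mC from one labelled hmC strand, annealing 1.5 µM of it with 2.5 µM unlabelled partner so that leftover labelled strand cannot imitate duplex binding. Include the labelled strand alone and mC/mC. Incubate 750 pM probe with 3.4 µM nonspecific competitor and antibody at 1:500 overnight at 4°C, then run a native gel. If both hmC duplexes shift completely, dilute the antibody further, since saturation can conceal a difference.

If nothing binds, troubleshoot the antibody or assay. If both give clear, equal, partial shifts with little mC/mC binding, proceed with duplexes in that sequence context. If they differ, or only the single strand binds, give up intact recovery and fully denature your samples before adding antibody.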